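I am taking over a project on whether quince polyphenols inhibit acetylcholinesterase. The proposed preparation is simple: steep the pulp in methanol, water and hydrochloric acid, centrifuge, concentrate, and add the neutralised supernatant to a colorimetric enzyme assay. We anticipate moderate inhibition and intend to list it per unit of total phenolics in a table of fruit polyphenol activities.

The supernatant reaches the enzyme without anything sorting its molecules by size. That catches my eye because a similar preparation from Annurca apple keeps thaumatin-like protein in solution. Its protein-containing fraction inhibits MAO-A at low micromolar levels and acetylcholinesterase more weakly. This does not establish anything about quince, but I should look before dividing all the inhibition by phenolic content.

First comes reducing SDS-PAGE with Coomassie staining, using extract from about 30 mg of pulp and a protein standard of known mass. A visible standard beside a blank extract lane would make substantial carry-over unlikely.

Should a band show, I will split the batch and put one portion through a size-exclusion column, collecting well beyond one column volume to catch late phenolics. Once the recombined phenolic pools are free of the band, both portions go on one plate with matched blanks and a correction for phenolic recovery. A loss of inhibition would not by itself implicate protein, since phenolics can leave with it.

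I am holding the table entry until I have a value from a band-free sample.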